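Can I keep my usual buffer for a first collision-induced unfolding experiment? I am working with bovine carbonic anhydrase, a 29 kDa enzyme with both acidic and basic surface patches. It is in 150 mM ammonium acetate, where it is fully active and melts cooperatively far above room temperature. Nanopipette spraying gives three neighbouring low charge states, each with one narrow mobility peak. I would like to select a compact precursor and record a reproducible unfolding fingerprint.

Yes, keep it. Buffer strength becomes a problem for compact precursors when a disordered chain is drawn together by attraction between oppositely charged regions. Any salt, including ammonium acetate, screens that attraction, so the chain expands and sprays with more charge. For such a protein you would start near 20 mM.

Your enzyme's activity and cooperative melting show that it is folded in this buffer. A packed core and hydrogen bonds maintain its shape, and screening its surface patches will not open it. You can follow the normal procedure.

1. Exchange the enzyme into fresh 150 mM ammonium acetate to remove storage salts, which broaden the mass peaks.

2. Use the same emitter size and gentle source settings throughout, so that ions do not unfold before you activate them. Confirm that the mass matches the zinc-bound enzyme.

3. Record mobility for every charge state and convert it to collision cross section, using suitable native protein calibrants if your instrument needs them.

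4. Normalise each distribution to unit area. Multiply it by that charge state's fraction of the total protein intensity, then add the distributions. Check that the mean and the compact fraction agree between replicates.

5. Isolate an intense, low charge state whose measured mobility is compact. Its peak should stay put when you soften the source slightly further.

6. Raise the collision voltage ahead of the mobility cell in even steps, such as 5 V, and record a distribution at each step. Normalise these and plot them against voltage to obtain the fingerprint.

7. Repeat with fresh emitters, and compare transition midpoints only for the same charge state and settings.

Report the buffer with your results, and remember that the fingerprint describes gas-phase ions rather than exact solution structures.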